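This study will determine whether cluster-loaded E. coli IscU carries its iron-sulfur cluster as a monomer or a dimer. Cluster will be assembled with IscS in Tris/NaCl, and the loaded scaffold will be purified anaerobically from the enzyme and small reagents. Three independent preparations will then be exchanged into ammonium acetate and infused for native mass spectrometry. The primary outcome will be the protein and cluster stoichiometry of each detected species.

Spectra will be acquired in ammonium acetate and assigned by the usual procedure. This buffer inhibits IscS-driven assembly, which matters when cluster must form in the solution being sprayed. Here assembly ends before the exchange, and acetate is suitable for spraying cluster that is already made, so no comparison of reaction buffers is needed. We will deconvolute each spectrum, distinguish monomers from dimers by mass and charge-state series, and assign cluster content from the shift relative to cluster-free IscU. Stoichiometries will be reported for each preparation.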